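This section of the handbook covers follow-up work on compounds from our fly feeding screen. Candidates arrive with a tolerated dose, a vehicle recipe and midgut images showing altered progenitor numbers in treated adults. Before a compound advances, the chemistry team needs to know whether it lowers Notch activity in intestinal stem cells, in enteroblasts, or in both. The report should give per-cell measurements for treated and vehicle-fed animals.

1. Run the assay in E(spl)mβ-lacZ flies. This choice matters most. The familiar Su(H)GBE-lacZ already reads as background in untreated stem cells, so it cannot reveal inhibition there. The mβ line generally detects their low activity as well as the much stronger enteroblast signal. If it is unavailable, request it or validate an mα or m3 readout.

2. Add reporter-free flies and reporter flies carrying Notch RNAi, esg-Gal4 and temperature-sensitive Gal80. The former define staining background, while the latter test Notch dependence. Transfer adults from 18°C to 29°C for no more than a week. Match temperature and reporter dosage in the compound and vehicle groups, since either can affect intensity.

3. Label Delta, β-galactosidase and DNA, preferably with esg-driven GFP marking progenitors. Score small Delta-positive cells as stem cells and adjacent Delta-negative progenitors as enteroblasts. Reporter positivity cannot distinguish them.

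4. Set acquisition on pilot guts so that vehicle-fed stem cells stand above background. Where enteroblasts saturate, collect a second, lower exposure and cross-calibrate it, because clipped pixels hide decreases.

5. Measure within eroded three-dimensional masks to reduce light from neighbours. Calculate corrected intensity as the cell mean minus the median of equivalent reporter-free cells.

6. Display all corrected values next to the controls. An enteroblast threshold would throw away real stem cell signal.

7. Accept the run only if enteroblasts are much brighter than stem cells in vehicle-fed guts and Notch RNAi leaves stem cells near background. Confirm that vehicle-fed stem cells without bright neighbours also show signal, since knockdown removes enteroblasts and their spillover.

8. Report the direction of change without converting it to percent Notch inhibition. Evidence for the reporter is qualitative, and linearity is unproven. Because β-galactosidase persists, a short treatment may appear ineffective, so check a later time point before rejecting a compound.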